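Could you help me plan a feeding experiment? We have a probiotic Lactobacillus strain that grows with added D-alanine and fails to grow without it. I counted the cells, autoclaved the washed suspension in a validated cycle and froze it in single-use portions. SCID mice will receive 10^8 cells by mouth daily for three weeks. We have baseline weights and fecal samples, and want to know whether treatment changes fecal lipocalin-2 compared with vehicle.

A hasty assessment would flag these bacteria as liable to multiply in SCID mice and send you off to measure their D-alanine requirement. That would cost time and tell you nothing about your doses.

The concern is real when an auxotroph is given alive. Small amounts of nutrient in the animal may support growth even though the strain fails in unsupplemented medium and never reverts. You would then compare its rescue threshold with that of a strain the mice tolerate. Your suspension has been through a validated autoclave cycle, however, and no nutrient can rescue dead cells. Go ahead with an ordinary controlled feeding experiment.

1. File the cycle record with the batch details. Express the dose using the count taken before autoclaving, and mix each thawed portion well.
2. Choose the smallest lipocalin-2 change worth detecting, and use the variation in your baseline samples to set group sizes.
3. Randomize whole cages to bacteria or vehicle, balancing sex and age. Use several cages per group, because cage mates share gut microbes.
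4. Give both groups the same volume on the same schedule. Record weight and condition, and apply your approved humane endpoints.
5. Collect feces weekly at a consistent time of day, then weigh and freeze the samples.
6. Measure lipocalin-2 by ELISA in coded duplicates, with both groups on every plate, and express it per gram of feces.
7. Compare log concentrations at three weeks, adjusting for baseline and including cage as a random effect. Report the ratio between groups with its confidence interval.

You can interpret a difference as a response to the killed preparation. Describe it that way in your report, since live cells may act differently.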